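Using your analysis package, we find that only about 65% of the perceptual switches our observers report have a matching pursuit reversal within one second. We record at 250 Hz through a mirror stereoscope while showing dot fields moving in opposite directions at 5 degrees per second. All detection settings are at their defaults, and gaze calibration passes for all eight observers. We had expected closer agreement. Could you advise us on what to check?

Check the timing first. Pursuit often reverses half a second or more before the key press, so slow responses or a clock offset can push real matches outside your window. Plot the lags over plus or minus three seconds for each observer. If the peak is displaced, centre the window on it, and if it drifts during a run, fix the synchronisation.

Next most likely is mixed perception, since opposing dot fields can look patchy or transparent, producing reports without a clean reversal. Add a "mixed" key and score those periods separately. Smaller fields or a different colour for each eye can help.

Otherwise, inspect the velocity traces around twenty unmatched reports. Weak pursuit, around 1 degree per second, suggests removing any fixation point and asking observers to follow the dominant dots. Passing calibration doesn't establish good pursuit. Clear but undetected reversals mean the defaults don't suit your stimulus, so confirm the sampling rate is set to 250 Hz, then lower the velocity threshold or minimum duration.

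The quickest way to separate these is a few minutes of physical reversals shown identically to both eyes. If pursuit and keys both follow those well, suspect mixed perception. If not, you can see which measure fails and tune against known times. Should brief percepts remain unmatched, report moment-by-moment agreement after correcting for lag.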